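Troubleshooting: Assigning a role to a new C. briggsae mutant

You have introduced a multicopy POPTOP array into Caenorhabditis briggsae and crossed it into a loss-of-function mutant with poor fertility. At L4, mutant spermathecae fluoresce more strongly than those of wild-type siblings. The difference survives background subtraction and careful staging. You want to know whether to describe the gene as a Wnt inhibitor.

Possible causes: Signaling may be stronger, or POP-1 export may have failed. In the C. elegans L4 somatic gonad, POPTOP can increase with nuclear POP-1, and loss of the activator LIT-1 doubles or triples it. Findings vary among labs and may not transfer to your species.

Check: Reduce lit-1 and sys-1 function separately, imaging the same tissue and stage. Divide each background-subtracted signal by its matched control. If lit-1 loss gives a ratio clearly above 1, brightness cannot identify an inhibitor.

Remedy: Describe the mutation as raising the reporter until you have localization and fate data. Image tagged POP-1 and LIT-1 in the spermatheca. Count seam cells and calculate posterior/anterior nuclear POP-1 in seam sisters. Establish your own baselines, using the C. elegans values of 16 per side and about 0.75 only as guides.

Interpretation: Excess nuclear POP-1, fewer seam cells and a sister ratio approaching 1 suggest that the gene may actually promote signaling, although seam cells speak only indirectly for the gonad. Without corroboration, assign no role.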